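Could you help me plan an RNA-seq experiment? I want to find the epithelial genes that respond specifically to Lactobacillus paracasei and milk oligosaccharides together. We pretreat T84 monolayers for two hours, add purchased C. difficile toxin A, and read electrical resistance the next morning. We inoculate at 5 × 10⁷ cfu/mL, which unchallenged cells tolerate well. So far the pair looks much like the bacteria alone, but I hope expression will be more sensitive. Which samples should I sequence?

Most people would sequence the existing groups, but your inoculum may have erased the joint protection you want to explain. It can peak near 10⁵ cfu/mL and vanish above 10⁷.

First test tenfold steps from 10³ to 10⁸ under toxin, with and without oligosaccharides, including oligosaccharides alone. Find where combined protection most exceeds the summed separate effects, confirm it independently, and sequence all groups at that dose.

Your unchallenged wells cannot guide this choice, because overdosed monolayers can look healthy until challenged. Nor can acidity, since protective cultures may reach pH 5.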